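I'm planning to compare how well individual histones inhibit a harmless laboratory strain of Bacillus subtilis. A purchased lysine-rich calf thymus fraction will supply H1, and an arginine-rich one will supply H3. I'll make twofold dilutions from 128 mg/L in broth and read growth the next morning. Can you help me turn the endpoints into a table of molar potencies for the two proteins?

An inhibitory endpoint arises from everything in the well, so it belongs to one protein only when the reagent is that protein. Tryptic LC-MS/MS shows that Merck's lysine-rich type III-S is largely H1. Its arginine-rich type VIII-S, however, comes out chiefly as H4 and H2 variants, with H3 a minor constituent. Expect a mixture in your arginine-rich bottle, and check both products.

1. Separate them on a 15% SDS gel next to known loads of purified H1 and core histones.
2. Quantify H3 by immunoblot if its band is crowded, and use LC-MS/MS to confirm which histones are there.
3. Express the endpoint of any mixed preparation in mg/L of total histone.
4. Add a dilution series of individually purified H3, dividing its endpoint in mg/L by 15.3 to obtain µM.

Even a measured H3 content would not tell you which component stopped growth. Fill the table's H3 row from the pure protein, and list the arginine-rich material separately as mixed core histones unless your analysis shows otherwise.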